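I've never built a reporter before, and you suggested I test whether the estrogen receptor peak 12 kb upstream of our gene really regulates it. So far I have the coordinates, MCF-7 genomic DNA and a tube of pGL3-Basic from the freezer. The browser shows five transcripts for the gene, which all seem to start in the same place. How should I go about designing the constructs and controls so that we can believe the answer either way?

pGL3-Basic has no promoter, so first clone about 1 kb upstream of the shared start site plus 50 to 100 bp downstream, stopping before the ATG. One promoter covers all five transcripts. Then add 500 to 800 bp centred on the peak summit, upstream of the promoter, in each orientation. Make another version with the estrogen response element mutated, if there is one, and sequence everything.

Grow MCF-7 cells for three days in phenol red-free medium with 5% charcoal-stripped serum, since ordinary medium masks induction. Transfect equimolar constructs with a Renilla normaliser, then give 10 nM estradiol or vehicle for 24 hours. Include empty vector, promoter alone and a known estrogen-responsive reporter, in triplicate on three separate days. Check that estradiol leaves Renilla steady and changes your endogenous gene by qPCR, with GREB1 as a positive control.

A convincing positive is a greater estradiol response than with promoter alone, lost on mutation or with 1 µM fulvestrant. A negative only counts if the positive controls respond, and may still mean that the element needs its native chromatin. If you get a negative and your transcripts differ in 3′ UTR length, retest with the gene's proximal poly(A) site replacing the SV40 one after luciferase. Some enhancers may improve cleavage at a weak site, which the efficient SV40 site would hide.

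A reporter shows what the sequence can do. To establish that it regulates your gene, follow either result with CRISPRi or deletion of the peak and measure the gene's estradiol response, including the ratio of long to total mRNA if it has alternative 3′ UTRs.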